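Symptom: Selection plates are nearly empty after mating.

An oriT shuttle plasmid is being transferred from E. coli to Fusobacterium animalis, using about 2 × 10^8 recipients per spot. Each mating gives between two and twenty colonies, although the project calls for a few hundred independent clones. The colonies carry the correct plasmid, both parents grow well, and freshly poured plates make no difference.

Cause: Sparse plates arise because only about one untreated recipient in ten million to a hundred million becomes a transconjugant. These counts are what a working mating of this size produces, so replacing reagents will not help.

Remedy: Divide the number of clones required by the transfer frequency. For 200 clones, allow 2 to 20 billion untreated recipients, spread over several matings. To reduce that burden, incubate the harvested, washed recipients in 12% (vol/vol) ethanol for 15 minutes. Wash them in fresh medium, and only then add the donor and mate as before. Efficiency may rise about fourfold. Substituting 15 minutes at 42°C, as one might for other bacteria, risks giving up about three quarters of the attainable efficiency.

Verification: The benefit has not been established across strains. Split several independent cultures into treated and untreated halves, and count viable cells before and after exposure. Compare colonies per mating as well as per recipient, since cell death alone can improve the ratio. If many cells die, use less ethanol or a shorter exposure.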